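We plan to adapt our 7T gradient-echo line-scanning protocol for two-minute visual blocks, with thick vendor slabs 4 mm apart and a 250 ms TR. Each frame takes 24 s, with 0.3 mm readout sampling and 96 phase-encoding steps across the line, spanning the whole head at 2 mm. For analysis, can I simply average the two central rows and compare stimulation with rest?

Such slow frames might worry a reader, but your blocks hold five apiece, enough for a sustained response.

A slim strip between thick saturation bands does resemble a troublesome arrangement. Such bands roll off slowly, leaving a strip much broader than the gap. When the readout sums across that strip, the surplus contaminates the laminar profile, and the gap needs calibrating, sometimes into overlap.

Your acquisition lacks that summation. Phase encoding puts the surviving outside signal in its own rows, and whole-head coverage prevents it from wrapping in. Your sampled width is set by the rows you choose, as in ordinary imaging. Keep the slabs as they are, average the two central rows, and fit your usual block model at each depth.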